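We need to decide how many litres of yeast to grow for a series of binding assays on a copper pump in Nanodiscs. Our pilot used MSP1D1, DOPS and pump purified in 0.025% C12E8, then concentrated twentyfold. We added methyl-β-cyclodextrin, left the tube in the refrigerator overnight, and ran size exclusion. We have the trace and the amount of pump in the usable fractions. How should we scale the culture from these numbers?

Such a trace arises as cyclodextrin withdraws detergent and the lipid and scaffold reorganise into particles. Uniform discs elute together, while poorly formed ones spread out and tend to emerge earlier. Usable recovery therefore depends on assembly conditions.

Cyclodextrin captures detergent quickly, and lipid exchange probably needs warmth to keep pace. Cold DOPS thus gives fewer good discs despite being fluid, and an overnight wait cannot be assumed to repair them. Since culture volume varies inversely with recovery, your pilot may overstate the volume needed. The penalty is known only from empty discs, so no correction factor is available. Measure recovery again as follows.

1. Count the detergent. Retained micelles bring the protein stock to about 0.5% C12E8, and 18.6 × 0.5 gives 9.3 mM. Allow for dilution and for detergent added with the lipid.
2. Mix the components without glycerol. Start near eight MSP1D1 per pump, moving toward sixteen if the mixture contains 0.5–1% detergent.
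3. Titrate DOPS from zero in 100 µl portions, because the pump carries lipid of its own.
4. Bring each mixture to 30 °C for 5 minutes. Add cyclodextrin equimolar to total detergent in one portion and mix at once. An excess can strip lipid.
5. Keep small portions at 30 °C for 10 minutes, or millilitre batches for 15.
6. Spin at 100,000 × g for 20 minutes at 4 °C, then run the column cold without detergent.
7. Follow absorbance at 280 nm and pool fractions where pump and scaffold coelute ahead of empty discs. Quantify the pump itself, since scaffold also absorbs.
8. Resolubilise a sample with detergent and substrate, and compare turnover per enzyme with the input. If it has fallen, find the lowest temperature that gives a sharp peak and preserves activity.

Recovery equals pooled pump divided by input pump. The litres required then equal the pump needed for the assays divided by the product of recovery and purified yield per litre.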